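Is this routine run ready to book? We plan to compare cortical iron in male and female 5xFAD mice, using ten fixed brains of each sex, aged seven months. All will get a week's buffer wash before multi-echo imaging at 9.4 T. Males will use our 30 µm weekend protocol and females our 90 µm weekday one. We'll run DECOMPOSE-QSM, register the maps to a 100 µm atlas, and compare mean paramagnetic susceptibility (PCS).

Best answer. Look at where your two groups first reach a common scale: it is after the model has been fitted. When an algorithm separates overlapping contributions, its answer can depend on whether the input resolves the little objects producing them. Putting the outputs on one grid afterwards makes them look comparable while keeping whatever bias each acquired.

Your little objects are plaques, predominantly diamagnetic and generally under 70 µm across. The female data will enter the fit with those plaques smeared out, and the resulting bias points towards more iron in females even if the sexes are identical.

People often expect big voxels to cancel some of each component. In fixed amyloid-model cortex, though, changing from 30 to 90 µm pushes mean PCS up and diamagnetic magnitude down. Plaque dilution and inadequate field sampling are the probable explanation, and the evidence is too limited to give you a number to subtract.

So change the plan before booking. Ideally, scan everyone at 30 µm. If time forbids that, spread both sexes across the two protocols and crop all the fine k-space data to 90 µm at the same field of view. Then redo unwrapping, background removal, per-echo inversion and decomposition, using the same physical kernel sizes throughout. Send only maps reconstructed at a single resolution to the atlas.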